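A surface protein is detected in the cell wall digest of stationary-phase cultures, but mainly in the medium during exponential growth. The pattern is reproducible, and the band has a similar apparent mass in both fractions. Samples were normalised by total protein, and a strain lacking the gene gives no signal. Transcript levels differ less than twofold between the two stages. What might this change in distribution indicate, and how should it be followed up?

My best bet is that wall turnover releases the protein during rapid growth, and it accumulates once turnover slows. Alternatively, stationary walls may bind it better through altered polymers or lower culture pH, or anchoring or cleavage may vary with growth. Similar mass does not exclude cleavage near the anchor.

1. Repeat with equal culture equivalents of wall, medium and protoplast fractions, plus a cytoplasmic marker. Total protein normalisation can create an apparent shift because exponential medium contains little secreted protein. Check digestion efficiency at both stages.
2. Extract intact cells separately with 1 to 5 M LiCl and 0.5% SDS, and purified walls with hot SDS. Release indicates noncovalent binding. A requirement for wall digestion does not prove covalent attachment, since digestion also frees tightly bound or trapped protein. If there is a sorting motif, mutate it or use a strain lacking all sortases. A shift into the medium or washes supports sortase anchoring.
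3. If binding is noncovalent or unresolved, add exponential supernatant to deletion mutant cells from both stages, at both culture pH values. This separates wall changes from pH effects.
4. If it appears covalent, follow release by pulse-chase and examine the released protein's C terminus by mass spectrometry. Attached wall fragments establish the bond and indicate turnover, while truncation suggests proteolysis. Confirm with an autolysin or protease mutant as appropriate.

Measure culture pH first, because if it falls substantially, simply resuspending stationary cells in neutral buffer may release the protein and explain the pattern.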